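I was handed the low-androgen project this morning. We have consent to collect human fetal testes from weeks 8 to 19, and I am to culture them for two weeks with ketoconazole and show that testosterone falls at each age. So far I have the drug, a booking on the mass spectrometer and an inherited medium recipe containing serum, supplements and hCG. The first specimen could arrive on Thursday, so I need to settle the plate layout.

Fetal testis makes enough testosterone without added hCG for inhibition to show in medium pooled over 14 days, even in the second trimester. My controls therefore shouldn't need it. Worse, hCG can hide ketoconazole's effect, probably by driving Leydig cells hard enough to offset a partial enzyme block. I'm crossing it out of the recipe, and I won't substitute LH.

That leaves MEMα with 10% fetal bovine serum, 2 mM each of glutamine and pyruvate, and 1× each of insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin.

I'll split every specimen between vehicle and 1 µM ketoconazole, both at 0.1% DMSO. A separate arm gets 1 IU/mL hCG, just to show that the tissue responds. Another gets 1 µM flutamide, to see whether receptor blockade reproduces the downstream effects without lowering testosterone.

Each 1 mm³ fragment goes into a 40 µL hanging drop. I'll replace all the medium every 48 hours and pool it per fragment through day 14, accepting that I'll miss transient changes. After LC-MS/MS for testosterone and androstenedione, I'll calculate percentage suppression as 100 × (1 − treated/that fetus's vehicle mean) and run paired tests within age groups.

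I should expect testosterone to fall by about two thirds in the youngest tissue and by a third or somewhat more in the older tissue. I must confirm suppression at each age before interpreting anything else. If it's weak, I'll pilot doses while watching cords, cleaved PARP and BrdU, since 10 µM can disrupt cords.

Then I'll assay secreted INSL3, AMH and inhibin B, because staining can miss functional changes. No change in older tissue could mean either lower sensitivity or weaker suppression.

Labs disagree about hCG, and the evidence for masking is thin. Before anyone puts it back, we must run vehicle and ketoconazole with and without it and see whether suppression survives.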